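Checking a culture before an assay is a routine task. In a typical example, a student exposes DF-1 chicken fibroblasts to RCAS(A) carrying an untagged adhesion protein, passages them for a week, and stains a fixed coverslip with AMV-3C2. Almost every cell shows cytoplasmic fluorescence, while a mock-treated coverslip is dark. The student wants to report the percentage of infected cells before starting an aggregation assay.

The cells are DF-1, which derive from a chicken line lacking endogenous subgroup E proviruses. In embryos from ordinary flocks, even SPF ones, those loci often make patchy Gag that mimics infection and varies between individuals, so untagged RCAS must be mapped by its subgroup-specific envelope. That source is absent from this culture, and the p19 detected by AMV-3C2 can be attributed to the vector. Set the threshold on the mock coverslip, count several random fields, and report positive cells as a percentage of all nuclei. No envelope stain is needed.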